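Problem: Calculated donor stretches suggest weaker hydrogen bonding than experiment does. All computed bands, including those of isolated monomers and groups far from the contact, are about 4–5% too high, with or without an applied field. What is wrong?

Most likely nothing is wrong with the calculation, and you are comparing unscaled harmonic frequencies with measured anharmonic fundamentals. A uniform 4–5% excess is normal for many hybrid functionals and MP2. Because it also affects monomers and remote groups, regardless of field, it is not evidence of weak hydrogen bonding.

1. Apply the published scale factor for fundamentals for your method and basis, available from the NIST CCCBDB. Expect about 0.95–0.96 here. Alternatively, fit one to the monomer and remote bands, leaving out the bonded donors, and use it at every field strength.
2. Compare the donor's red shift from monomer to complex with the measured shift, which cancels much of the error. If they agree, you are done.
3. If the shift remains too small, check the experimental conditions. Solvents, matrices and cooperative bonding in solids often lower donor stretches, so add neighbors or compare with gas-phase data.
4. If a discrepancy survives, try a dispersion-corrected hybrid with a diffuse triple-zeta basis, then an anharmonic VPT2 calculation, watching for Fermi resonances and unreliable soft modes.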